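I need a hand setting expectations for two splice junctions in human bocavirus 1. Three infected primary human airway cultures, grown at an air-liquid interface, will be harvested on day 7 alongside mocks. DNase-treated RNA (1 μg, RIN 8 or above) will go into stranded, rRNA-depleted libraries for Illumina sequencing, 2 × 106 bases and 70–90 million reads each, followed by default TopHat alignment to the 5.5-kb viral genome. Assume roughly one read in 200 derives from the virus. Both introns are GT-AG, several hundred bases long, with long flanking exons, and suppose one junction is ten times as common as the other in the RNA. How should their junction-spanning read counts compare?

I'll follow the two spliced RNAs from the culture to the count. Both should survive extraction similarly, and the good RNA integrity and rRNA depletion mean I'm not favouring sequences near a poly(A) tail. Any viral DNA surviving DNase adds unspliced coverage but cannot supply either junction. Fragmentation, priming and PCR may favour one local sequence somewhat, but with long flanking exons, neither junction should be preferentially lost at size selection.

At sequencing, one read in 200 gives me 350,000–450,000 viral reads. At 106 bases over 5.5 kb, that is roughly 7,000–9,000-fold average coverage. If the commoner junction occurs in around half the transcripts, I'd roughly expect a few thousand spanning reads, and a few hundred for the rarer one.

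Could human reads or contamination distort that? They would have to add around a hundred reads at the precise rare junction to matter. Human sequence is very unlikely to match both viral flanks within the default mismatch limits. Cross-sample leakage is normally a tiny fraction of the true signal and would carry much the same ratio, and the mocks would reveal it.

At alignment, both introns have canonical ends and fall comfortably within TopHat's length limits. Reads with very short overhangs may be left behind, but in similar proportions at both junctions. Early TopHat versions could discard junctions that were minor relative to exon coverage, so I'd use TopHat2, or set the minimum isoform fraction to zero in an old installation.

I therefore expect both junctions to be readily detected, with spanning counts of about ten to one in each infected culture and essentially none in the mocks. Local library bias may shift that ratio modestly, and no correction for intron or transcript length is needed.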